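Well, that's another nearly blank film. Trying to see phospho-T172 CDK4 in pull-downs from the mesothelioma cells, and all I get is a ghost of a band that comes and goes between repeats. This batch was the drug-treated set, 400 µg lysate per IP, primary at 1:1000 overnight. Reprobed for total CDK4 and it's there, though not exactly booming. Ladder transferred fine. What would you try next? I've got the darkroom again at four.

My best bet is too little phospho-CDK4 on the membrane. Only a fraction of CDK4 carries T172 phosphate, so a modest total band puts you at the detection limit, and some drugs lower it further.

For four o'clock, use your most sensitive ECL and expose for 1, 5 and 20 minutes. An unstripped blot is best. If you only have the reprobed one, leftover total CDK4 signal could pass for phospho, so I'd save the effort for a fresh IP:

1. Scale up. Use 1.5 to 2 mg lysate with 4 to 5 µg antibody, and load the whole eluate in one lane. Check the supernatant for uncaptured CDK4. Pulling down cyclin D1 or D3 enriches for the phosphorylated form.

2. Run untreated, proliferating cells alongside. This is the quickest way to separate a drug effect from a detection problem. Add a known positive, such as growing MCF7 cells, because mesothelioma lines with defective Rb and high p16 can lack T172 phosphorylation altogether.

3. Help the antibody. Try fresh primary at 1:250 to 1:500 overnight in 5% BSA/TBST on PVDF, and probe for phospho first. A conformation-specific secondary keeps light chain from swamping the 34 kDa region on long exposures.

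4. Protect the phosphate. Use fresh lysate, keep it cold, and include 10 mM NaF and 20 mM beta-glycerophosphate in both lysis and wash buffers.

If untreated cells give a clear band and treated cells don't, at similar total CDK4, the loss is probably your result. If only MCF7 works, your line has little to detect. If everything stays blank despite strong total CDK4, suspect the phospho antibody.

In that case, I'd switch to 2D gels blotted for total CDK4, where the T172 form runs as a more acidic spot that you can check with phosphatase. If you only need to know whether the pathway is inhibited, phospho-Rb S780 on 20 to 30 µg lysate is much easier. It's also the safer readout if your drug is palbociclib, since brief treatment can inhibit CDK4 without lowering T172 in cyclin D pull-downs, though your line may differ.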